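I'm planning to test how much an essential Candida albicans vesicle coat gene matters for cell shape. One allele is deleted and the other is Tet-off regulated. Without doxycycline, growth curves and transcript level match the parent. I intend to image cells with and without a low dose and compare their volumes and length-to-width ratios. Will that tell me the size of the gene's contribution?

It will tell you only what repression adds. With ARF2, this same arrangement gives normal growth and transcript, yet untreated cells have over twice the normal volume. Comparing such a strain with itself understates the gene's role.

Integrate a copy of your gene with its native promoter and terminator, using 1 kb of each flank, into the conditional strain. Image this add-back, the conditional strain and the wild-type parent, with and without doxycycline. Confirm that your dose lowers the transcript while largely sparing growth.

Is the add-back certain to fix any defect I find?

No. It restores size and shape for ARF2, but the evidence comes from that gene alone, and your strain may have no starting defect at all. If there is one and it persists in the add-back, check the strain and constructs before attributing it to the gene.

Let the untreated images decide. If they closely match the parent, keep your planned comparison. If they differ and the add-back rescues, credit that defect to the gene and report untreated and repressed measurements against wild type.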